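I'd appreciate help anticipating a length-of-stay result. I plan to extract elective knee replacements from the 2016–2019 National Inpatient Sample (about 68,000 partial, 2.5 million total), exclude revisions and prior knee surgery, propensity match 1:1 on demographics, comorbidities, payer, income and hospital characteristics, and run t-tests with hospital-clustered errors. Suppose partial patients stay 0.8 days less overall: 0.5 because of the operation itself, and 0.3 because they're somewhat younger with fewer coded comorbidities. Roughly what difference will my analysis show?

Propensity matching estimates each patient's probability of receiving a partial replacement from the recorded characteristics, then pairs each partial patient with a total replacement patient of similar probability. Across many pairs, this balances the variables in the model, so the part of the outcome gap that they caused drops out.

Since the operations weren't randomized, could the matched groups still differ enough in age and comorbidity to inflate the result? That would require a shortage of comparable total replacement patients or a badly specified model. You have about 37 candidates for every partial patient, and the groups differ only somewhat, so close matches should be plentiful. Age and coded comorbidities, which account for the whole 0.3 days of confounding in your scenario, are both in the model. Even if a tenth of that imbalance survived, it would add only roughly 0.03 days. The usual table of standardized mean differences will document the balance.

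Your analysis should therefore show a stay about 0.5 days shorter after partial replacement, down from the crude 0.8. That estimates the operation's effect in the kinds of patients who receive partials.

Clustering by hospital widens the confidence interval without moving the estimate. With about 68,000 pairs, the interval should still be narrow, roughly a few hundredths of a day on either side, and the half-day difference will be highly significant.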